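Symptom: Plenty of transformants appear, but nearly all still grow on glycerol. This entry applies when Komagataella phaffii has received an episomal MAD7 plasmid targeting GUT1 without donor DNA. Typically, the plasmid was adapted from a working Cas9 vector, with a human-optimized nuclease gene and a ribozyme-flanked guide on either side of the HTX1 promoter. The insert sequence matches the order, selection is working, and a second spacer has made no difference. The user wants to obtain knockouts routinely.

The fraction of colonies that MAD7 edits depends strongly on the combination of its coding sequence and nuclear localization signal. The SV40 signal that suits Cas9 usually gives very few mutants with human-codon MAD7, so further spacer changes are unlikely to help.

1. Inspect the end of the nuclease gene. Replace SV40 with the K. phaffii Set7 signal, in frame and before the stop codon. Stacking the two is untested.
2. Check where the coding sequence came from. With Set7, one human optimization may edit most colonies and another only a minority. Copy a validated version exactly and forbid vendor reoptimization. Otherwise, compare several or use the developer's E. coli-optimized gene.
3. Do not assume that host codons will help. They can reduce transformant yield and give no editing with Set7.
4. Retransform beside empty vector, score 40–70 random colonies on glycerol, and sequence several. Scarce transformants suggest toxicity, although that mechanism is unproven.

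This advice rests on one locus and vector system, so measure editing again at each new target.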